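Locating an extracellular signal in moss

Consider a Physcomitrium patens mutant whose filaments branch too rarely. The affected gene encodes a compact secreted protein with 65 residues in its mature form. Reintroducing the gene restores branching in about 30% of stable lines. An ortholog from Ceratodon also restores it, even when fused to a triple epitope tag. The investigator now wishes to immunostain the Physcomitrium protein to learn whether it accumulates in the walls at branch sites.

Reusing the Ceratodon design is reasonable, but the project must be able to survive its complete failure. Complementation establishes that two proteins share a function. Their ability to carry a tag may depend on surface charge, terminal packing and processing, which can diverge while function persists. The same insertion can thus leave one fully active and the other inert. How often this happens is unknown, so each combination of protein, tag and site needs its own test.

First, inspect any structural or mutational information. Important residues near the insertion are grounds for pessimism. A tag on a discarded prodomain is less worrying, but does not follow the mature protein.

Second, build alternatives in parallel. Include the preferred fusion, a shorter tag and a different position, and keep the active Ceratodon fusion in culture. This step matters most, because no number of lines will redeem an inactive design.

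Third, size the pilot using n = ln(0.05)/ln(1 − p), where p is the fraction of untagged lines that rescue. For p = 0.3, rounding up gives nine lines per construct. These offer a 95% chance of at least one rescuer if the fusion is as active as untagged protein.

Fourth, count branches in these lines, wild type, the mutant and the untagged complement, and check secretion and protein size. Expand constructs that rescue. Replace those for which several lines export intact protein without restoring branching. Wall staining is no substitute for this test, since inactive molecules may be delivered correctly.

Fifth, if every native fusion fails, stain the functional Ceratodon fusion and describe it explicitly as a surrogate.

Finally, fractionate wild-type moss and probe with an antibody against the native protein. Recognition of denatured protein is sufficient for a western blot. Include markers for each compartment and a cytosolic marker to expose cell rupture. Agreement supports the compartment assigned by imaging.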